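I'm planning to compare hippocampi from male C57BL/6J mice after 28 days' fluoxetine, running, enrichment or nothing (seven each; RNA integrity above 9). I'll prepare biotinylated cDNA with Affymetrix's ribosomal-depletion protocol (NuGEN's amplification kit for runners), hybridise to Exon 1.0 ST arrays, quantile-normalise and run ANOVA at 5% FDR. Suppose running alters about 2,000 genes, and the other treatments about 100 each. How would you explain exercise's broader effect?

I could tell a story about neurogenesis, blood vessels and metabolism, but if it proved wrong despite excellent RNA and clean arrays, where would the error have entered? I notice that only the runners go through NuGEN amplification. Every comparison with them is therefore also a comparison between preparation chemistries.

Is that enough for 2,000 genes? Easily. The protocols differ in ribosomal depletion, priming and amplification, so they represent individual transcripts and exons differently, sometimes by severalfold. I would expect most real changes in whole hippocampus to be much smaller. Quantile normalisation matches overall intensity distributions but leaves gene-specific biases. Because those biases repeat in all seven runners, ANOVA will call them significant, and FDR control offers no protection. Nor can I adjust for kit, since it coincides exactly with running.

I would attribute most of the apparent extra breadth to the kit. Running probably changes some genes, but this design cannot identify them, although the fluoxetine and enrichment comparisons with controls remain valid. I would prepare all 28 samples with one protocol, mixing groups across batches. If the runners were already processed, I would rerun runner and control RNA together with the same kit before interpreting that list.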